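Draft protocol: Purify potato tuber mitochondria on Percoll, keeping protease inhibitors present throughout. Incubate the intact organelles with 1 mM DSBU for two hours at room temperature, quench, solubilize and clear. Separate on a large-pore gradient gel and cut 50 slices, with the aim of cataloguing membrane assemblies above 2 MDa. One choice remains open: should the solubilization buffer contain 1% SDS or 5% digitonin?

Comments: Two warm hours will make most readers think of proteolysis, but the inhibitors provide for that. Less conspicuous is that a tightly packed material gets bonded internally before extraction. What stops its components from drifting apart may also stop them from entering solution.

Arabidopsis chloroplasts treated this way become largely resistant to digitonin, probably through linking of their thylakoid proteins, and dodecyl maltoside retrieves little above 2 MDa. Cristae are similarly crowded, so digitonin might leave your largest assemblies in the pellet and out of the catalogue. I favour SDS, with the cross-links doing the work of preservation, although in mitochondria this is a suspicion that needs a pilot.

1. Divide one cross-linked batch between the two detergents. Give the 1% SDS portion 20 minutes at room temperature, and clear for two minutes at 20,000 × g.
2. Run that portion on a separate large-pore gel beside an unlinked SDS control, using no Coomassie and 0.1% SDS in the cathode buffer.
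3. Adopt SDS if it gives more summed iBAQ intensity and cross-links above 2 MDa, provided that known subunits cluster and the signal depends on DSBU.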